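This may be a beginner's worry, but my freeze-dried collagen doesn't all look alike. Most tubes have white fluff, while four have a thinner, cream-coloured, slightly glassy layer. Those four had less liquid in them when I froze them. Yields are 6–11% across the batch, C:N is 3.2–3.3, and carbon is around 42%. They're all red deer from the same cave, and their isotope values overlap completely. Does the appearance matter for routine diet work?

No, the appearance doesn't matter here, and I'd use all of them. Good collagen can dry as white fluff, a sponge or a thin, glassy film, depending on its concentration and how it froze and dried.

The smaller volume is the likely explanation. A more concentrated solution dries to a denser layer, and a small volume thaws more easily on its way to the freeze-dryer, which can collapse the fluffy structure. Dense collagen also tends to look creamier.

Your quality measurements are the better guide. C:N of 3.2 to 3.3 is just where well-preserved collagen should be, 42% carbon is typical, and yields of 6 to 11% are healthy. With the isotope values overlapping too, there is no reason to re-extract or flag those four.

If you weigh out more, glassy pieces can jump when broken, so cut them inside the tube with a clean spatula. Keep the tubes capped and dry, and give any that feel tacky another night in the freeze-dryer.

For a more uniform batch next time, top up the small volumes with ultrapure water to match the others, freeze them solid at a slant, and move them quickly onto the dryer with the condenser already cold. That mainly makes weighing easier, so you can go ahead with the diet interpretation as it stands.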